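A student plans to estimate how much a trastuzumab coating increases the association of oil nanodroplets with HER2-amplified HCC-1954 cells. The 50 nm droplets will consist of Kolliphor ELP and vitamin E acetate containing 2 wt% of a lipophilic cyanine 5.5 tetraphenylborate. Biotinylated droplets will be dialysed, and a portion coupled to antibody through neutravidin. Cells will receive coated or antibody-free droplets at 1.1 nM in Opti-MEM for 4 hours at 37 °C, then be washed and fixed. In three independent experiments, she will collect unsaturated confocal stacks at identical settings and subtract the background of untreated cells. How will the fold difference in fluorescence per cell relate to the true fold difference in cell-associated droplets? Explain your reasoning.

Fluorescence will track droplet number provided that the dye stays with the droplets and each droplet is about equally bright in both conditions.

The dye is not covalently attached, so it could transfer to cells independently of the droplets. That would add signal to both groups, which subtracting untreated cells would not remove, and pull the ratio towards one. For illustration, if escaped dye added half as much signal as the control droplets themselves, a true tenfold difference would read as sevenfold. However, a lipophilic cyanine paired with tetraphenylborate is very soluble in oil and very poorly soluble in water, and vitamin E acetate provides a strongly hydrophobic core. Opti-MEM without added serum offers little lipoprotein or albumin to extract it, and dialysis should remove much of any loosely held material. Transfer on that scale is unlikely in four hours. Dye released after uptake mostly remains in the cell, where it still reports delivered droplets.

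Brightness could also change inside cells. At 2 wt%, some self-quenching is possible, so droplets broken down in endosomes might brighten. To distort the ratio substantially, the quenching would have to be strong and the extent of breakdown quite different between groups. The bulky counterion limits dye aggregation, and extensive digestion of this oil within four hours is unlikely. Both preparations also come from one batch, so they start with the same dye loading, and a surface antibody should barely affect emission from the core.

The fold difference in background-subtracted fluorescence, summed through each cell's stack, should therefore approximate the true fold difference in cell-associated droplets. It will count surface-bound and internalised droplets together, which suits her question. If the antibody-free signal is barely above background, the ratio will be imprecise and is better reported as a lower bound.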